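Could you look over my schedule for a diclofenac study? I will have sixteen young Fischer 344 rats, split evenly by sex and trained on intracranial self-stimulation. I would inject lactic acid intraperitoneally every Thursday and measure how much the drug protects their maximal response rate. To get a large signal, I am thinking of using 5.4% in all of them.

Keep 5.4% away from your females. Although the evidence is thin, one injection may suppress their responding for weeks. That strength lowers maximal rate in males, whereas 1.8% lowers it only in females. Labs get differing results, so begin by checking each sex with saline, 0.9% and then 1.8% on separate days, adding small increases where necessary. Pick concentrations giving similar, partial, reversible drops. If these differ by sex, analyze the sexes separately. Each Thursday, inject only rats that are back at their original baselines, and postpone the rest.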